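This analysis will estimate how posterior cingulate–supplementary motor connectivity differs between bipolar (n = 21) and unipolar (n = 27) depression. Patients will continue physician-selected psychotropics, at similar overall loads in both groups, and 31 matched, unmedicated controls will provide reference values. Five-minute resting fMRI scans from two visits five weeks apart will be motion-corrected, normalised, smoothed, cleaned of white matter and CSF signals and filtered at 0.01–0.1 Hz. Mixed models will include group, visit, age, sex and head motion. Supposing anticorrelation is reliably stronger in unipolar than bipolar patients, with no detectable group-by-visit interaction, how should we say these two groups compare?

We will report that, among patients receiving their usual treatment, posterior cingulate and supplementary motor activity is more strongly anticorrelated in unipolar than in bipolar depression, with no evidence that the difference changes over five weeks. We will give the adjusted group difference, averaged across visits, with its confidence interval.

Psychotropics can alter the BOLD signal, so could the difference simply reflect how much medication patients take? For that to happen, one group would need to be appreciably more medicated than the other. Here the overall loads are similar, so any effect of load should shift both groups about equally and largely cancel when they are compared. Drug classes need not match, which is why the conclusion describes treated patients, but the amount of medication gives no reason to discount it. The model also adjusts for age, sex and head motion, and both groups undergo the same preprocessing.

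Stronger anticorrelation means that connectivity is more negative in the unipolar group: when the signal in one region rises, that in the other more consistently falls. Without a detectable interaction, the average across visits is the appropriate summary, although 48 patients cannot exclude a modest change in the size of the gap. The control values will show where each patient group lies relative to unmedicated healthy people, while the bipolar–unipolar conclusion will rest on the direct contrast between patients.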